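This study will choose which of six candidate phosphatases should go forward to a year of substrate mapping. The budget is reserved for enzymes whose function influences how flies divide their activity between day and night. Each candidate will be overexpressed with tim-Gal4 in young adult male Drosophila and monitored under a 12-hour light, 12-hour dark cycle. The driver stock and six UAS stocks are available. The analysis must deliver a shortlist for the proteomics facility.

Selection will depend on how each candidate compares with unrelated proteins. In young adult males, even β-galactosidase or luciferase expressed with tim-Gal4 shifts day/night activity. Driver-only and UAS-only flies make no Gal4-driven protein, so a shortlist based on differences from them could commit the budget to phosphatases whose function has nothing to do with the behavior. Larger samples would leave that confound intact.

1. Obtain UAS-lacZ and UAS-luciferase before the first recording, and match genetic backgrounds across stocks where possible.

2. Prepare a driven group and a UAS-only group for every candidate and both reporters. With the driver-only group, this makes seventeen genotypes.

3. Record all genotypes together, so that candidates and reporters experience the same conditions.

4. For each fly, obtain D, its mean activity over the 12-hour day, and N, its mean activity over the 12-hour night. Calculate (D − N)/(D + N).

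5. For each of the eight proteins, estimate how far the driven group's index is shifted from its driver-only and UAS-only controls.

6. Subtract each reporter's shift from each candidate's corresponding shift, and report these differences with confidence intervals. This comparison determines the shortlist. Finding that a candidate differs significantly from its parents while a reporter does not is no substitute for comparing the two shifts directly.

7. Analyze any constant-darkness recordings separately, using the ordinary parental controls for period and rhythm strength. Normal values will earn a candidate no support, because reporters shift day/night activity without detectably altering either measure.

8. Describe candidates that resemble the reporters as lacking evidence of a specific effect. They may still make a smaller specific contribution, so do not describe them as inactive.

Send forward for substrate mapping only those phosphatases whose shifts clearly differ from the shifts of both reporters.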